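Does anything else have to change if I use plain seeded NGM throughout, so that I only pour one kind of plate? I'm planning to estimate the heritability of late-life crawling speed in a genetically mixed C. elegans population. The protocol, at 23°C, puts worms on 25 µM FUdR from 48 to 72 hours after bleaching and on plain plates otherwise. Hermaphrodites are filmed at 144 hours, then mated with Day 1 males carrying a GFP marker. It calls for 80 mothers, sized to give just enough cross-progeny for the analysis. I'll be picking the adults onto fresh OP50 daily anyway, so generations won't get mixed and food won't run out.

Daily picking does replace the most familiar job of FUdR, keeping offspring from being confused with their mothers, and fresh OP50 takes care of starvation. The GFP marker distinguishes cross-progeny from self-progeny with or without the drug. But a single 24-hour exposure, in animals that must breed three days later, makes me doubt that separating generations is its only effect here.

The procedure yields a speed for each filmed mother and some number of marked offspring. To contribute to heritability, a mother must survive to 144 hours, remain fit to film, mate and produce viable cross-progeny. Eighty is just enough at the success rate expected with the pulse. Carrying that number over assumes that untreated mothers succeed equally often, and nothing stated shows that.

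At 23°C, the pulse covers roughly the onset of reproduction, and by 144 hours the worms are around their fourth or fifth day of adulthood. Untreated hermaphrodites will have laid most or all of their self-brood, and their capacity to produce good oocytes will be falling steeply. Fresh sperm from young males cannot fully reverse that. Some mothers may also die from internal hatching, which transferring does nothing to prevent. By stopping early embryos from developing and temporarily restraining germline proliferation, FUdR could reduce those deaths and change how much fertility remains for the late mating. It can also harm the germline, so I cannot be certain of the net effect, but there is no margin for a decrease.

Simply adding mothers would mean guessing how many. And if those still fertile are disproportionately the vigorous, fast ones, heavier losses could narrow the range of parental speeds and distort the estimate. A pilot could establish the untreated yield, but would take over a week of handling to save one small batch of plates.

So going plain throughout would mean re-establishing the number of mothers, and possibly the mating age. I would pour the one batch of 25 µM FUdR plates and keep the 48 to 72 hour pulse.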